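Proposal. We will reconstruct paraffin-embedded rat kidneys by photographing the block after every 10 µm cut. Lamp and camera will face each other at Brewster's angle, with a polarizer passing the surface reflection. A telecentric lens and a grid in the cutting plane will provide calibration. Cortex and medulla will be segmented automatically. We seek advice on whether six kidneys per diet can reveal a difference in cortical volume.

Review. Oblique viewing would normally raise concern about distorted volumes, but the lens and grid allow that to be corrected.

My concern is that the optics are arranged to isolate a surface reflection, while the measurement depends on what the specimen is made of. A mirror reflection probably reports mostly on finish, and can overwhelm the weaker light that distinguishes one material from another. In paraffin-embedded brain, exact Brewster lighting gives faint anatomy under dominant knife marks. Kidney needs its own trial, but I suspect the same outcome. Segmentation error could then hide a dietary effect, and additional animals would be an expensive way to compensate.

Please settle the lighting before the sample size. On a spare kidney, expose cortex and medulla together. Start near 57° from normal, leave the camera and polarizer in place, and raise the lamp a few degrees, aiming it down at the block. This restores contrast in brain, although going too far reveals buried tissue. Compare several offsets on one face and choose the clearest with negligible show-through, even if stripes remain. Lock the lamp before writing segmentation rules, since gray and white matter can exchange brightness order and kidney regions might too. Check the boundaries against matching stained sections, then estimate the number of animals from pilot volumes collected at that setting.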